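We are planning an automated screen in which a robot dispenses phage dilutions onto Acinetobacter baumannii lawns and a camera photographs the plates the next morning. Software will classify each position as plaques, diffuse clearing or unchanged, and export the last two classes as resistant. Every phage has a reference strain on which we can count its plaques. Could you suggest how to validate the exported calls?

Your images arise when phage activity removes enough bacteria from agar to leave a visible mark. Some A. baumannii phages replicate in broth on strains that give only diffuse clearing or no mark, so even a perfect classifier would miss hosts. Inefficient infection is one possible explanation, but it remains a guess.

Accept discrete plaques from purified phage, and send the other two classes through liquid culture. Combine 6 ml LB, 60 µl of overnight bacteria and phage at 10^4 plaque-forming units/ml in triplicate. Carry these for three days at 180 rpm and 37°C with a hundredfold dilution each day, beside cell-free, phage-free and known-host controls. Filter the endpoints and count plaques on the reference strain.

Call replication when counts greatly exceed both the cell-free control and the roughly one unit per ml that dilution could leave, with the phage-free control blank. This says nothing about growth inhibition. In many pairs the phage will disappear despite thriving on the known host, and those become "no infection detected". Change the export to "pending broth test" until each pair is resolved.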